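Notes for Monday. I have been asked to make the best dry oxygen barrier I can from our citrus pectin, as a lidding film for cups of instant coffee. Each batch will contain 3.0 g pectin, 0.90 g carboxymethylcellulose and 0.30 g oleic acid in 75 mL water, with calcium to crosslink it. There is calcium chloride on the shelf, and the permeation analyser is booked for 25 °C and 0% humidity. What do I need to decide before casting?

The dry oxygen permeance of these films depends on which salt delivers the calcium, and it is lower with propionate or acetate than with an equal dose of chloride. So I shouldn't grab that jar just because it is there. The higher casting pH may free more carboxylates for crosslinking, though I don't need to resolve that to choose a salt.

I'll order anhydrous calcium propionate and dissolve 354 mg, or 1.9 mmol, in 25 mL water. That goes into the blend at 75 °C with hard stirring for 30 minutes. After cooling, I'll cast at a 1.2 mm gap and dry for 18 hours at 40 °C. The mix could be twice as viscous, which my blade can handle.

The effect is established for just one citrus pectin, and reports from different labs disagree, so I need my own control. I'll make four independent films with propionate and four with 1.9 mmol chloride, and compare permeance times thickness. If I see no benefit, I'll check for cracks, pinholes, leaks and the analyser's floor before reverting. If propionate is lower beyond the scatter, it goes on the cups.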